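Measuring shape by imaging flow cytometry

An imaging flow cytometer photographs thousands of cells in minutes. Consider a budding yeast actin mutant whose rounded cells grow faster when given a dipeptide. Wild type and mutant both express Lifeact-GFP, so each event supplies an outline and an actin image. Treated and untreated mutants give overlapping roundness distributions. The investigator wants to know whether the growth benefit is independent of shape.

The usual analysis compares the two distributions, but both come from cells whose reporter alters actin dynamics. Lifeact can partly correct a mutant's shape, leaving little for a supplement to improve. Collecting more events cannot remove that bias.

Run wild type and mutant, each with and without reporter and dipeptide, using brightfield outlines throughout. Examine the untreated mutants first. If tagged cells look more normal, the reporter is suppressing the defect. For each independent culture, calculate rescue as untreated minus treated roundness. Masking equals untagged rescue minus tagged rescue; report its confidence interval across replicates. If the reporter shifts baseline or response, rely on untagged cells and stain actin with phalloidin. Evidence for masking is limited to one fission yeast mutant, so this comparison must decide the matter for your strain.

Rapid breakdown can also conceal an effect. Delete a peptidase that degrades the supplement, measure growth across twofold dilutions, and repeat the imaging with untreated double mutants included. A higher required dose suggests nutrition, stronger rescue suggests the intact molecule acts, and no change is ambiguous.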